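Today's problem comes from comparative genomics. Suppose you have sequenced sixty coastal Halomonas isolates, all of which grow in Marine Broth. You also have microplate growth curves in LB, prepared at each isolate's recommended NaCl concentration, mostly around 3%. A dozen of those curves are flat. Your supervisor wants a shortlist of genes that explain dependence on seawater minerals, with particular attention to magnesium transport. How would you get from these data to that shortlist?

Most people would first split the genomes into growers and non-growers and search for genes that differ. But that search is only as good as its labels, and nobody has yet shown that these isolates depend on marine minerals. In Halomonas, the salt requirement moves with the base medium, and in LB it often moves up. Plain NaCl may remove about three quarters of your supposedly dependent group.

So repair the labels first. Grow every isolate in 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, with a 20 g version alongside and Marine Broth as the viability control. Wait 14 days from frozen stock before scoring a failure, and passage each rescued isolate in the same medium.

Only those failing at the recommended level, 2% and 8% remain candidates. Call one magnesium-dependent only if adding magnesium restores growth. We do not know why extra NaCl helps, although Marine Broth's other salts do raise its total salinity. Now you can compare genomes, provided that enough confirmed cases remain to compare.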